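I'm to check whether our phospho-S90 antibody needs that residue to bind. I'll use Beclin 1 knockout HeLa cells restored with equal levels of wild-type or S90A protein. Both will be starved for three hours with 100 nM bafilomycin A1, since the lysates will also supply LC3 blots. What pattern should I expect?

Poor mutant expression could fake specificity, but the levels are matched.

Every dish does receive a measuring reagent while alive, and those can alter what gets measured. A tagged tracer fragment, for example, can erase a mutation's effect on yeast prion aggregate size. Bafilomycin at this dose induces S90 phosphorylation even in fed cells, probably through reactive oxygen species, so starvation signalling must be judged without it.

To mislead me, though, it needs a question about how much phosphorylation starvation causes. Mine concerns only what the antibody recognises. Phosphate on S90 is the same target whatever prompted it, and alanine cannot carry any. I'll run the lysates as planned, expecting a specific antibody to give a band with wild type and none with S90A.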